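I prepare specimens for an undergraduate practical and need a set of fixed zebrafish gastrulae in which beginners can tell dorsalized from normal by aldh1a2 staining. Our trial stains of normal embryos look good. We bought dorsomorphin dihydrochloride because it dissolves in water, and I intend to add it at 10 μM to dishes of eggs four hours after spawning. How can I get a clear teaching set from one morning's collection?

What matters most is freeing the embryos from their chorions before treatment. If you wait and peel them after fixation, your two sets may look much alike, because intact embryos reportedly respond only weakly under these conditions.

An hour before dosing, digest the chorions of both sets in 0.5 mg/mL pronase. Stop when the first ones crumple, and wash through three changes of E3. Prepare extras, keep them submerged, and use dishes with a thin 1% agarose coat. For every 30 embryos, use 5 mL of E3 containing 5 μL of 10 mM stock, with water replacing stock for the normal set. Grow them in darkness at 28°C to 85% epiboly, fix in 4% paraformaldehyde overnight at 4°C, then wash and store in methanol.

Tell students to expect a moderate change, with the strong dorsal stain reaching further ventrally.

The chorion warning comes from just one laboratory and was not quantified. Staining a few intact siblings, treated and untreated, will show whether the step is worth keeping next year.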